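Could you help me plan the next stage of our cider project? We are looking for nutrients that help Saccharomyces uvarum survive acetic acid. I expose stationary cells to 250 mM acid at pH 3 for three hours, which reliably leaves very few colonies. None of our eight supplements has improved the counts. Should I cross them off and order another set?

Two doses can leave the same number of survivors and still differ greatly in how much of the death is preventable. When glucose alone kills baker's yeast, an excessive dose can mask around three logs of rescue. Acetic acid also changes its mode of killing with dose, so keep your supplements for now. Whether masking occurs in your species is uncertain, and this plan will check.

Begin with unsupplemented cells and a series from zero to 250 mM. Hold pH constant, because it sets the undissociated fraction, and fix culture age, density, temperature and time. Select the mildest exposure on the killing plateau, plating enough to know that the plateau is real. If none appears, use the mildest dose giving substantial, countable killing.

Retest all eight there and at 250 mM, at several supplement concentrations, with acid-free controls. Express survival relative to starting counts, calculate log10(survival with supplement / survival without), and estimate the between-dose difference with its confidence interval.

Describe any benefit confined to the milder exposure as dose-dependent. Your present counts show only that none was detected at 250 mM.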